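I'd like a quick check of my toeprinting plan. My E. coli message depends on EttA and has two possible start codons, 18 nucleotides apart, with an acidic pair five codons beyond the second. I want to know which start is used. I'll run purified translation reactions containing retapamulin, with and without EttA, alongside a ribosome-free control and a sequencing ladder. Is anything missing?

Your method reports only complexes that stay put, and such methods can overlook events that break a complex apart. At early acidic motifs, a site of EttA rescue may give no toeprint, probably because elongating ribosomes fall off. Someone seeking that site would add the trapping mutant EttA-EQ2 and a neutralised template.

Your message may well lose ribosomes in that way during ordinary translation. However, the loss would come after a start codon had been chosen, and that choice is all you are asking about. Retapamulin holds ribosomes at initiation, before any acidic peptide is made, so their later fate cannot change your answer.

Run it as planned. Disregard stops shared with the ribosome-free lane, and look for the start codon about 15–16 nucleotides upstream of each remaining toeprint.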